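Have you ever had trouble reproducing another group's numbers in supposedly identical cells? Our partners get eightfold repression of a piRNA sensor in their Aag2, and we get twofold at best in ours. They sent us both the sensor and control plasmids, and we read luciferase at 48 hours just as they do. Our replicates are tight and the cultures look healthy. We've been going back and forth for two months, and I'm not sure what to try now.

This is a familiar problem with Aag2, and my best bet is that your two stocks have diverged. Ask for a vial of theirs and run both side by side with the same medium and transfection mix. If theirs gives eightfold in your hands, it's the cells. If both give twofold, look at the assay or culture conditions.

1. Your cells may have less of the targeting piRNA or its PIWI partner, as stocks differ in genotype and resident viruses. Compare the piRNA by northern blot or stem-loop RT-qPCR, and Piwi4, Piwi5 and Ago3 by RT-qPCR. The simplest fix is adopting their stock.
2. You may be saturating repression, since the same DNA amount can give very different delivery. Try your usual sensor and control doses alongside fivefold and 25-fold less, keeping total DNA constant with empty vector. Stronger repression at lower doses would support this.
3. Background or culture conditions may compress the ratio. Exchange raw counts for both luciferases, including untransfected wells, and check that readings are in the linear range. Match seeding density, serum and temperature, and test for mycoplasma.

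Start the titration this week while the cells travel, and freeze early passages when they arrive. If the gap survives all that, send them your cells and current plasmid preps to run at their bench.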